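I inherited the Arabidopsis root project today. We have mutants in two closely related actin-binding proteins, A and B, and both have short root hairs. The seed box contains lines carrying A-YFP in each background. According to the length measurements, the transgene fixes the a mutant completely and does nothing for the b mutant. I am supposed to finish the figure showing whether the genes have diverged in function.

The natural first move is to cite the complemented a mutant as proof that the construct works, then declare divergence. But what does that control tell me? It says A-YFP is good enough for A's job. YFP could cost it activity or a binding contact that matters only when standing in for B. Measuring root hairs in both cases doesn't protect me.

So I need untagged A in the b mutant. I'll transform both mutants with untagged A, untagged B and empty vector, keeping the fusion's promoter and using a separate fluorescent seed marker. I'll grow several independent lines beside wild type and the YFP lines, then blot root extracts to compare doses.

Against wild type and empty vector, recovery with plain A would mean it can replace B at that level. Divergence needs adequately expressed plain A to fix a and fail in b, with B fixing b. Either answer covers only this trait and direction.

I don't know how often tags do this in plants. For now, my legend will say that replacement by native A is untested.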